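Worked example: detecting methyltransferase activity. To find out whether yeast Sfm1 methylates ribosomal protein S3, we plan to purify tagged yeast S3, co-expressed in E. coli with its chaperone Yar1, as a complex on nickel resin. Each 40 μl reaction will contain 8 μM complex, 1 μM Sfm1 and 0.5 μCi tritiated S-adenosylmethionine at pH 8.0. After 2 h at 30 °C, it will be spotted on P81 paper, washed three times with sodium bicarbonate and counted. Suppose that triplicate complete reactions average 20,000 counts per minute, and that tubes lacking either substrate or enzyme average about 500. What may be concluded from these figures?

I first ask whether P81 suits this substrate. The method relies on basic peptides or proteins, such as histones, staying on negatively charged paper while free SAM washes away. S3 is basic, and although its acidic partner Yar1 could reduce retention, that would lower the counts. The 500 cpm blanks show that washing works and that neither preparation alone accounts for the signal.

I also wonder whether Yar1 takes the label, since omitting the complex removes both proteins, and Yar1 could stay on the paper through S3. To overturn the interpretation, though, it would have to carry essentially all the signal. That seems unlikely for an acidic chaperone presented alongside S3, whose arginine 146 is the recognised Sfm1 target in yeast. Separating the products by SDS-PAGE and detecting the tritium would make the assignment direct.

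I conclude that Sfm1 transfers methyl groups to the S3–Yar1 preparation in vitro, giving about 19,500 net cpm, forty times background overall, with S3 very probably the acceptor. These counts alone do not identify the residue, the number of methyl groups per site or a catalytic rate.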